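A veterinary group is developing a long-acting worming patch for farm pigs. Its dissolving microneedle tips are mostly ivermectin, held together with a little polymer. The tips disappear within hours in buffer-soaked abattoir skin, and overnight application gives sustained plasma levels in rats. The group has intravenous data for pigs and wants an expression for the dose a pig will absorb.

Follow the drug from a load D. A fraction p sits in tips that penetrate. Of that, a fraction s(T) hydrates and separates before removal at time T, and a fraction a of this deposit is absorbed. The absorbed fraction is therefore F = p × s(T) × a.

Reusing overnight wear with a discount for insertion adjusts only p. Yet poorly soluble, drug-rich tips can need days in living pig skin, plausibly because water is scarce. Attached tips leave with the backing, so s(T), and hence F, can approach zero.

Wear time must therefore be varied in live pigs. Try 24, 48 and 72 hours, inspect the tips, assay residual drug, and sample plasma before removal and for weeks afterward.

With linear clearance CL, the area under the plasma curve is AUC = F × D / CL. Intravenous data supply CL, giving F = (patch AUC / D) / (intravenous AUC / intravenous dose). The absorbed dose is F × D, for which load minus residual is only a ceiling.

Choose the shortest tolerated T at which tips are gone, residual drug plateaus and exposure outlasts removal. Evidence is thin, so measure this for each formulation.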